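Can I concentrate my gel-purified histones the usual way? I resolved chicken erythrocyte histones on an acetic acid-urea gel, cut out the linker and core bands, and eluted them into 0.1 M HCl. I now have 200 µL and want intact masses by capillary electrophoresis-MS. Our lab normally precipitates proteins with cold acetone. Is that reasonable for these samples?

Yes, go ahead with acetone. It becomes a concern when histones are eluted from gels into basic SDS buffer. Under those conditions H1 can vanish from the profile, and peaks can acquire satellites at +98 Da intervals, most likely because base turns some acetone into protein-reactive products. Those eluates call for about 25% trichloroacetic acid, with acetone kept for washing.

Your proteins are in 0.1 M HCl, so there is no base to drive that chemistry. Acetone is a long-established precipitant for histones in dilute acid.

Use a compatible tube, add about nine volumes of cold acetone, and leave it at −20 °C overnight. Collect the precipitate in a refrigerated centrifuge, rinse it with more cold acetone, and let it air-dry. If your electrophoresis sample buffer is basic, make sure the solvent has fully evaporated before adding it.

As with any precipitation, run a little of the starting solution beside an equivalent share of the recovered protein to see that your bands came through.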